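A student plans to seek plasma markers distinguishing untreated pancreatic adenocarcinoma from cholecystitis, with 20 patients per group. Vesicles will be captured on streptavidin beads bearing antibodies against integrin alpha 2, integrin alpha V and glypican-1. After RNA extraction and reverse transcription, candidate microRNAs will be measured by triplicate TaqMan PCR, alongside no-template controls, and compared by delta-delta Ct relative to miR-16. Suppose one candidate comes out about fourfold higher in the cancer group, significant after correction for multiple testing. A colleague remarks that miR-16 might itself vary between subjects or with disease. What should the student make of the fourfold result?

If this marker later failed despite tight triplicates and clean no-template controls, I would look first at the denominator, because neither check can see a shift in miR-16. Red cells are rich in it, so haemolysis could carry some onto the beads. Platelet vesicles also contain it and bear integrin alpha 2, so they could be captured directly. Rougher emergency blood draws or inflammatory platelet activation might therefore raise miR-16 in cholecystitis and make a candidate look higher in cancer.

How large would that have to be? To create the whole result, miR-16 would have to average two cycles earlier in the cholecystitis group while the candidate stayed put. Random differences between subjects mostly add scatter, which the significance test already reflects. A systematic shift is possible, but bead washing removes much of the free miR-16 from haemolysis, and pancreatic cancer activates platelets too. A fourfold fall in the reference would also lift every candidate together, so one standing out from the panel argues against it. I can believe a modest bias in the size of the effect much more readily than a wholly spurious one.

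I would take the result as a probably real enrichment, roughly fourfold relative to miR-16, in the captured vesicles. The student can answer the colleague from existing data by comparing raw miR-16 Ct values between groups and checking that the other candidates have not risen in parallel. Unless those show a shift approaching two cycles, the candidate deserves validation in an independent cohort.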